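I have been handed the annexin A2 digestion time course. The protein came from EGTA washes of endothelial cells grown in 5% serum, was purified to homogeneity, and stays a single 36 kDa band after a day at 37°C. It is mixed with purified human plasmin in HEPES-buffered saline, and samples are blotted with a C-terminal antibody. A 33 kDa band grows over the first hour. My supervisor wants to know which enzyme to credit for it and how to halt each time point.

A 33 kDa band makes me pause, because on endothelial cells sitting in serum it can have two sources. A chymotrypsin-like activity, probably from the serum, cuts very near the plasmin site, and the products run almost together. In such cultures, blocking plasmin leaves the other cut, and keeping the protein whole calls for chymostatin together with α2-antiplasmin.

Does that apply to my tubes? The cells grew in serum, but the digestion contains only purified substrate, purified plasmin and buffer. The substrate also survives a day at 37°C alone, so it has brought no meaningful cleaving activity along. The band appears when plasmin goes in, and the ordinary reading is right: this is a plasmin product.

I will stop each sample with aprotinin in molar excess over plasmin, then promptly heat it in SDS sample buffer. I will run the usual no-enzyme control and a zero-time tube that gets aprotinin before plasmin. Then I can plot loss of the 36 kDa band against time. Chymostatin would add nothing here.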